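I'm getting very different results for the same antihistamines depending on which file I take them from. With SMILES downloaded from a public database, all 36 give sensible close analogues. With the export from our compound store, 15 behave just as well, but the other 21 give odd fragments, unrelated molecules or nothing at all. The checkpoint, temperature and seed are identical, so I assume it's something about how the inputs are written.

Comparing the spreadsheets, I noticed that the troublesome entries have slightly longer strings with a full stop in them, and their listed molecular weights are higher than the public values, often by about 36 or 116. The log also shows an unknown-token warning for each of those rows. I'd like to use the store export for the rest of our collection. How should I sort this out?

Your store export almost certainly contains salt forms. A full stop separates disconnected components in SMILES, and the extra 36 and 116 match hydrochloride and maleate or fumarate. The model was probably trained on desalted molecules, so it doesn't recognise the full stop.

Standardise the export before generating:

- Keep the original SMILES and store ID, since you'll need the salt form and its weight for making solutions.
- In RDKit's rdMolStandardize, apply Cleanup, FragmentParent and then Uncharger to obtain the neutral parent. Quaternary ammonium compounds should keep their charge.
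- Write canonical SMILES, following the model's training convention for stereochemistry, and merge duplicate parents.
- Flag anything that still contains a full stop or triggers an unknown-token warning.

Avoid simply keeping the text before the full stop, because the counterion can come first. Also review combination products such as dimenhydrinate, and salts with large counterions such as pamoate, where automatic selection can keep the wrong component.

Test this on your 36 first by comparing parent InChIKeys with the public versions, then rerunning generation. The 21 should now behave, and any remaining mismatches are likely to be stereochemistry or tautomers. Once they agree, process the whole collection the same way.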